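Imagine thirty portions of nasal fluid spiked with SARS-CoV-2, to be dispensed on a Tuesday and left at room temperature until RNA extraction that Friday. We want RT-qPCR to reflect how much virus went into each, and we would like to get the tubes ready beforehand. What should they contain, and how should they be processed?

Cq reflects the RNA that survives until extraction, so the liquid must carry it to Friday. In proteinase K water, SARS-CoV-2 RNA in spiked nasal fluid lasts three days at room temperature. Adding enzyme afterward means uncapping unheated samples, but it stays active in water for over two weeks, so it can go in first.

Therefore, prefill with 1 mL of water containing 0.4 mg/mL proteinase K. Treat loaded tubes as infectious until inactivation is confirmed locally. On Friday, heat them closed under containment, 30 minutes each at 37°C and then 75°C, and extract 140 μL, eluting in 40 μL.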